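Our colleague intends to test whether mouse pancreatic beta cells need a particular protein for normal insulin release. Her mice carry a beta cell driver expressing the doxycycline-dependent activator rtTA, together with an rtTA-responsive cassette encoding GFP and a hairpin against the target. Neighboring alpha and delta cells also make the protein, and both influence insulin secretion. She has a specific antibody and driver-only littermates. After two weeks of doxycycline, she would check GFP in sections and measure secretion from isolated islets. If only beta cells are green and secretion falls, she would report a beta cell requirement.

Treating the green cells as the full extent of a knockdown is routine, but a cell can lose its target without showing the reporter. In the Drosophila germarium, c587-Gal4 RNA interference against piwi or Yb depletes the protein in cap cells, which the driver's GFP does not mark. Whether this mouse driver behaves similarly needs testing. If it does, a defect in alpha or delta cells could be blamed on beta cells. I recommend these steps.

1. Stain for the target in knockdown and driver-only pancreas, both before doxycycline and after the full treatment. Do this for every hairpin used, because this staining determines what she can claim.

2. Identify cells without using GFP. Insulin, glucagon and somatostatin staining will distinguish beta, alpha and delta cells.

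3. Compare each type with that same type in controls, using identical imaging settings, since normal levels can differ between types. Confirm that control staining is clearly above background, or a loss could go unseen.

4. If beta cells lose the protein while GFP-negative cells match controls at both times, keep the beta cell assignment for that hairpin. Count any type with reduced staining at either time as affected.

5. If staining is already low before doxycycline, examine mice carrying the hairpin without rtTA. Depletion there indicates a leaky cassette, which should be replaced.

6. If several types are depleted and the cassette is not leaky, try a more selective driver. Verify its specificity with the same staining before repeating the secretion assay.

She should collect the sections alongside her secretion measurements. If beta cells alone lose the protein, she can name them. If their neighbors lose it too, she should attribute reduced secretion to one or more of the depleted cell types until she can separate them.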